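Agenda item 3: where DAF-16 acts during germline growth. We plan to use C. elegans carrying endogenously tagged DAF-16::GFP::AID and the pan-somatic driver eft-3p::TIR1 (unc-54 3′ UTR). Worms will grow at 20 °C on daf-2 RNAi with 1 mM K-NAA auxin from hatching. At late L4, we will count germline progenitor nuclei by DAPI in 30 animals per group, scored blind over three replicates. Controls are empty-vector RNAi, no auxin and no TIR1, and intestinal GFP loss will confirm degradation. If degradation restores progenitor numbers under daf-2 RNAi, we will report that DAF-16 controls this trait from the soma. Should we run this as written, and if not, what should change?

What we will record is a count of nuclei in worms that have lost intestinal GFP, and what we want to name is the tissue where DAF-16 acts. The count itself looks secure. Blind scoring across three replicates should reveal a substantial rescue, provided we stage by vulval morphology, as we normally would for late L4. Auxin might affect growth or RNAi by itself, but the no-TIR1 animals cover that. Basal degradation without auxin would show up as a weakened daf-2 phenotype against those same animals.

The harder link runs from intestinal degradation to degradation only in the soma. Our tag is at the endogenous locus, so germline DAF-16 carries the degron too, and auxin reaches the gonad. All that protects that pool is the supposed absence of TIR1. Yet eft-3 encodes a translation factor that is normally expressed in germ cells, and we cannot count on the unc-54 3′ UTR to exclude expression there. Because TIR1 acts catalytically, an amount too faint to see could deplete DAF-16 over two days of exposure, although labs report mixed results on germline depletion with this driver.

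Would that change our reading? DAF-16 could quite plausibly restrain proliferation from within the progenitors, and losing it there would give exactly the rescue we intend to call somatic. Every listed control would still behave properly. We therefore need to look at the target in the germ cells themselves. Its signal will be dim, so we need dissected gonads, away from gut fluorescence, and untagged worms to establish background.

We should add one check before claiming a somatic site: quantify distal germline DAF-16::GFP at L3 and late L4 under daf-2 RNAi, with and without auxin, against no-TIR1 and untagged animals. We report somatic action only if that signal is clearly detectable and preserved. Germline depletion is an unproven but credible risk, and rescue alone cannot exclude it.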